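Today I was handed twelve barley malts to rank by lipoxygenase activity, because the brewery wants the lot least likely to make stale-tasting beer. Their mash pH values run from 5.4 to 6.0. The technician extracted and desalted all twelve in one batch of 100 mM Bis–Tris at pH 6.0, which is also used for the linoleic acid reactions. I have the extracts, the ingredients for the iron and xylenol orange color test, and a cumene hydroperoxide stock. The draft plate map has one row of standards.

Is one row enough? It would not be if the reactions reached the FOX reagent in different buffers or at different pH values. Those can change the color yield as much as twofold despite all the acid, and each condition then needs its own curve. But the mash pH values describe the malts in brewing. What goes into my wells is the same Bis–Tris at pH 6.0 throughout, with the same substrate. One slope applies to all twelve, so I will keep the plate map.

1. I will dilute the cumene hydroperoxide in that Bis–Tris to cover 0 to 80 µM, with the zero serving as the blank.
2. I will make the reagent on the day, with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in nine parts methanol to one part water.
3. I will start replicate reactions with equal volumes of extract, at one temperature and substrate concentration, and sample them at several early times. A mixture without enzyme will track background oxidation.
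4. Each well will get 30 µL of sample, control or standard and 150 µL of reagent. The plate will stand for 15 minutes at room temperature before I read it at 570 nm.
5. I will fit one line through the linear standards and calculate (sample absorbance − control absorbance) / slope. Any extract that runs past the top standard will be diluted in the same buffer and repeated.
6. I will take the initial rate from each time course, allow for dilution, and express it per gram of malt.

I will label the results as cumene hydroperoxide equivalents. They will somewhat understate the linoleic product, but by a common factor that leaves the order unchanged. The brewery will get the ranking with the replicate spread, so that it can see which lots are effectively tied.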